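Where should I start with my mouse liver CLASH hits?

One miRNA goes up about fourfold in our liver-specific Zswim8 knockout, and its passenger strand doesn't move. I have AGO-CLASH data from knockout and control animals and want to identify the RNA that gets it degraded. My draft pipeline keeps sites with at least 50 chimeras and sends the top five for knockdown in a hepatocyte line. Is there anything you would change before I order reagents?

Sorting by reads is common, but counts track expression and ligation as well as binding, and your cutoff could discard the trigger. Drop it and filter the bound sites on structure. You want a perfect seed, no more than seven straight mismatches following it, and at least six straight pairs within the miRNA's final 13 bases. Both paired stretches need positive vertebrate phyloP. Then rank by predicted free energy using only the miRNA's 3′ region, lowest first, because that pairing usually drives degradation. Not every lab finds this works, so check where Cyrano ranks for miR-7.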